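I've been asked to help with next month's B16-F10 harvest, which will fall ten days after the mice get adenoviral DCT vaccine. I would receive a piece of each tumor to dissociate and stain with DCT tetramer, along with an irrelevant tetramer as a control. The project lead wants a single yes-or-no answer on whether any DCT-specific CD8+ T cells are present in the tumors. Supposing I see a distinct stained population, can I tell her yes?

She is asking only about presence. I know tetramer finds fewer specific cells in these tumors than IFN-γ staining does, which would matter if she wanted their number or the fraction that function. But missing some cells doesn't undo finding others, so a positive stain answers her question without a stimulation assay. I'll gate on live CD8+ T cells and compare the DCT stain with the irrelevant tetramer. If a clear population stands above that control, I'll tell her that specific cells are there.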